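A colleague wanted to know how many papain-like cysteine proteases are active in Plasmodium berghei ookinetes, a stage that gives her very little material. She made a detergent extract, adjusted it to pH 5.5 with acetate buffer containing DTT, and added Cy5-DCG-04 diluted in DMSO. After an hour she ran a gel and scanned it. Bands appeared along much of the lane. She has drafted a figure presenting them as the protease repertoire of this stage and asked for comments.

She should repeat the labelling with probe that has first spent one hour in 10 mM NaOH and 10% DMSO. This converts its ethyl ester into the free acid, which dilution in DMSO does not do. With so little protease present, most bands labelled by the ester could be unrelated proteins, and they may be covering real targets.

For the repeat, she can add 1 µl of 1 mM stock and 1 µl of 100 mM NaOH to 8 µl of water. The mixture should stand in darkness at room temperature and be used as soon as the hour ends, since prolonged base treatment can harm the probe. She then needs 0.5 µl per 50 µl of buffered extract, with labelling as before.

The figure also lacks a sample pretreated for 30 minutes with 10 µM ALLN. Only bands lost in that sample belong in her repertoire. Adding this control alone, however, would leave the lanes just as crowded.

The size of the improvement is unmeasured, so she should show equally loaded ester and acid lanes, each with and without ALLN.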